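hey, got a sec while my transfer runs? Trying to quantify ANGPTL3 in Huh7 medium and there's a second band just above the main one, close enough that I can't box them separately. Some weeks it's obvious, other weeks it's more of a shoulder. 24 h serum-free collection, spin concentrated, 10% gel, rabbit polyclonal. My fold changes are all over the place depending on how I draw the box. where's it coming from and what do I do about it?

It's most likely another ANGPTL3 glycoform, with the proportion drifting as cell condition changes. Box both bands together, with the same box size and background method in every lane, and keep confluence consistent at collection.

Two checks will tell you whether that's safe:

1. Digest a denatured aliquot with PNGase F, with and without sialidase, since ANGPTL3 also carries O-glycans. If the bands merge, keep summing them or digest routinely.

2. Run medium from ANGPTL3 siRNA cells. If the upper band survives, it's cross-reactivity, possibly with leftover serum albumin near 66 kDa. Check today's membrane with Ponceau, and wash the cells three times before your next collection.

If the numbers still scatter, use an ELISA on unconcentrated medium, normalised to cell protein, which also avoids variable spin recovery.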